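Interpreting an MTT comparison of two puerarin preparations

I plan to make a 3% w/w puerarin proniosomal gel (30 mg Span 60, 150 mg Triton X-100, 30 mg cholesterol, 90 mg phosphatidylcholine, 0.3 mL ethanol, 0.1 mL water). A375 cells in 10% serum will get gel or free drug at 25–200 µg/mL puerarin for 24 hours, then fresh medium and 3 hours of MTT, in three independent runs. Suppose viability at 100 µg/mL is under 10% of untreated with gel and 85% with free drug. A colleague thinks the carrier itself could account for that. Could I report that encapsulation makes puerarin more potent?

Let's start with what MTT measures, which is dye reduction by metabolically active cells still in the well. Anything that lyses or detaches them lowers the signal, so we need to know what accompanies the puerarin.

Our ingredients total about 640 mg, including the solvents, so 3% means roughly 20 mg of puerarin alongside 150 mg of Triton X-100. At 100 µg/mL puerarin, we are therefore adding about 750 µg/mL Triton, which is 0.075% or 1.2 mM. That is several times its critical micelle concentration of roughly 0.25 mM, and close to the 0.1% used to permeabilise cells deliberately. If the 3% refers to solids alone, the dose is about twice as high.

Could the lipids and serum hold that detergent out of the way? They will bind some, but we would need them to remove around 90% or more. Triton outweighs the phosphatidylcholine and matches all the other solid excipients combined, so we should expect detergent-rich mixed micelles with plenty available to attack membranes over 24 hours. Even our lowest dose carries about 0.3 mM Triton. Ethanol, at roughly 0.15% by volume at the 100 µg/mL dose, is minor, and changing the medium before MTT makes direct interference with the dye unlikely to explain much.

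Now let's imagine leaving the puerarin out altogether. We would still expect viability near the floor, just as in the supposed result.

So we cannot report greater potency, because your colleague's explanation is the likeliest one. We should run drug-free gel at every matching dilution, along with blank gel plus free puerarin, and expect the blank to kill about as well as the loaded gel. To test encapsulation itself, we should reformulate without Triton, for example with Span 60, cholesterol and phosphatidylcholine, and compare potency at doses where the blank leaves cells viable.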